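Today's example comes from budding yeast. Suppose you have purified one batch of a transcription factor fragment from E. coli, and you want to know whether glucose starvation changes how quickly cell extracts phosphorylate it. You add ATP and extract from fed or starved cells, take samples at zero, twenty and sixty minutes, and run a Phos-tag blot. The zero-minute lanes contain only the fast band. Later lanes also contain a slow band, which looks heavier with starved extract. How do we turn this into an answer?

Phos-tag separates molecules by the phosphate they carry, including any they carried before your experiment began. That matters when a recombinant substrate has been phosphorylated by its bacterial host, which is possible even for a fragment with no kinase domain. In that event, a slow band is there from the outset, and the endpoint gives the extract too much credit.

Now look at our zero-minute lanes. They have no slow band. The shifted material appeared during the incubation, so we can read this experiment in the ordinary way. Treating the stock with phosphatase and purifying it again would only cost time and protein.

First, make sure the fed and starved samples are on the same gel, and choose an exposure in which no band is saturated.

Second, measure both bands in each lane and subtract the local image background.

Third, divide the slow signal by the sum of the slow and fast signals. Because this fraction started at zero, its value at each later time is already the net gain.

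Fourth, plot the fraction against time for both conditions. Pay particular attention to the early interval, because reactions with different speeds can eventually reach the same plateau.

Fifth, run the samples on an ordinary gel to verify that you loaded similar amounts of intact fragment.

Sixth, treat some of the sixty-minute product with phosphatase. The new band should return to the fast position if phosphate caused the shift.

Finally, repeat the experiment with extracts from independent cultures, keeping the substrate batch and the amount of extract protein constant and including the usual tube without extract.

If the starved curve reliably climbs faster, conclude that starvation tips the extract's balance of kinases and phosphatases toward phosphorylating this fragment. Identifying the enzyme will take another experiment. And when you make a fresh batch of substrate, look at its starting lane too.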